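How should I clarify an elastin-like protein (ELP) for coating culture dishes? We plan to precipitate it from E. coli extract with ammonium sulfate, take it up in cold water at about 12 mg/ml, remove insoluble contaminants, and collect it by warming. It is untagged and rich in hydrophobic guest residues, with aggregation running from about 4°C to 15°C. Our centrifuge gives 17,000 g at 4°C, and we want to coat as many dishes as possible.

Best answer: You will be separating dissolved from undissolved material at the very temperature where your product starts changing from one to the other.

When such a change is spread over many degrees, its beginning leaves most of the material in solution, alongside some small clusters. How much ends up in a pellet can then depend on the clock, probably because slowly settling clusters get more time to reach the bottom.

Here that pellet goes in the bin. A generous spin would cost you dishes, while assuming that everything must precipitate would make you abandon a workable purification.

An ELP just beginning to aggregate stays mostly in the cold supernatant, and a short spin keeps more of it there. Budget for losing about a sixth in 2 minutes and a third in 30, though those estimates rest on one construct. Resuspend at about 7.5 ml of cold water per gram of pellet, spin for 2 minutes, and examine both fractions on a gel. Go longer only if contaminants remain. Then leave the supernatant at room temperature for 30 minutes and collect the ELP for 20 minutes at 25°C. Try this before adding urea to improve solubility, since 4 M can prevent the transition even at 50°C, leaving you nothing to collect.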